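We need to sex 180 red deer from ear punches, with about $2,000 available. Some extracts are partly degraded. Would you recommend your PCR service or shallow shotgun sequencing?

I'd recommend PCR. Your budget allows about $11 per deer, which is realistic for PCR on existing extracts, whereas shotgun library preparation alone would usually exceed it. Confirm that the quote includes repeats and any re-extractions.

Partly degraded DNA usually works well with this setup:

- Use a duplex assay validated in red deer, with a Y target such as SRY and an X or autosomal control, so failed reactions aren't scored as females.
- Keep products around 80 to 150 bp, with the control slightly longer than the Y target, so degradation removes the control first.
- Include a known stag, a known hind and a blank on every plate.
- Run degraded extracts in duplicate, and call a female only when both reactions show the control alone.

Start with about 12 samples, including your worst extracts, and reserve 15 to 20% of the budget for repeats. Retry failures at a 1:10 dilution to relieve inhibition, then re-extract if tissue remains. A qPCR assay with targets under 100 bp can rescue many of the rest.

Shallow shotgun sequencing is better for the few extracts too fragmented even for that. Around 100,000 mapped reads per animal is ample for sexing by X to autosome ratio.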